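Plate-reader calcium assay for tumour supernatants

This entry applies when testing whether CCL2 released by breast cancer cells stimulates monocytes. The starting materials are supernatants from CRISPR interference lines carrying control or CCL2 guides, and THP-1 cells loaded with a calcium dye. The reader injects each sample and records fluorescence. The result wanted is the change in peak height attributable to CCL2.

1. Verify CCL2 depletion by ELISA for several guides, because the monocytes respond to secreted protein.
2. Inject control supernatant at the highest achievable strength and at final dilutions of 1:5, 1:20, 1:50 and 1:100, continuing until peaks shrink. This step matters most, because leftover CCL2 and other agonists in strong supernatant may produce a maximal peak despite efficient silencing.
3. Choose a strength just under the plateau and well clear of the blank, where losing ligand can lower the signal. Supernatant that is already submaximal needs no further dilution.
4. Fix that strength before replicating, and dilute all samples equally in serum-free medium. Count the liquid already in the well, since it also dilutes the sample.
5. Record during injection, because calcium peaks pass quickly.
6. Check specificity by replenishing CCL2 to the diluted control level, and by comparing with CCL2 neutralisation and CCR2 blockade.
7. Log the final dilution and the strongest-dose result, because a contribution at one dose does not establish a requirement at another.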